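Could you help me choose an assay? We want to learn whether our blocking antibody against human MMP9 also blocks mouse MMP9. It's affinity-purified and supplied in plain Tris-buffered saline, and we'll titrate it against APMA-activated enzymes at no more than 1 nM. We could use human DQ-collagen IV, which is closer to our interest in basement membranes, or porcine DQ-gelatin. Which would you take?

People often worry that a chelator in the antibody stock will inhibit a metalloprotease, but your plain buffer rules that out.

I'd look instead at the assumption that both enzymes will perform in the same assay before anything is added. Counterparts from different species can differ in what they digest, and where there is no reaction to begin with, a blocker has nothing to reduce.

On human collagen IV, your human enzyme should give a usable titration at 1 nM. The mouse enzyme reportedly stays at background there even though it's active. This is unexplained and not widely confirmed, but it would leave every mouse well flat. You might read that as complete blockade, or as no antibody effect, and neither would be justified.

Take the gelatin, because the enzymes can't be assumed equivalent on that collagen and both cleave gelatin. Use 25 µg/ml for 30 minutes, starting with 0.25 nM human and 1 nM mouse MMP9. First make sure that each antibody-free reaction is linear and well above the no-enzyme blank. Then titrate the antibody alongside an isotype control, and calculate percent inhibition for each species as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].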